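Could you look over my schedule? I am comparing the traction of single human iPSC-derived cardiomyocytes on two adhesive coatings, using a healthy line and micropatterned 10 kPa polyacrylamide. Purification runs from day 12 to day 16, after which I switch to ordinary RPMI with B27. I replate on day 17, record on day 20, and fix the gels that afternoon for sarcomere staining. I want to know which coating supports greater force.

The usual approach is to restore glucose after purification, and its flaw emerges when single cells are followed for weeks. They are larger and stronger at day 20, but later lose force and die earlier than cells left in lactate, particularly on stiff gels. Your cells are fixed on day 20, before that decline matters. Glucose medium is adequate, so go ahead as planned.

1. From day 12, purify for four days in glucose-free RPMI 1640 supplemented with glutamine, B27 containing insulin, and 4 mM sodium DL-lactate.
2. On day 16, change to your ordinary glucose-containing RPMI with B27.
3. On day 17, replate in that medium with 5 µM Y-27632 and 5% KnockOut Serum Replacement. Split each differentiation batch between both coatings, and seed sparsely enough to obtain single cells on the patterns.
4. Withdraw both additives after 24 hours, then feed every two days, keeping the timing identical for the two coatings.
5. On day 20, pace at 1 Hz, confirm that each chosen cell follows the stimulus, and record bead motion over several beats. Fix the gels once imaging is complete.
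6. Convert displacements to forces. Compare coatings by their geometric means, since forces are roughly lognormal: average the natural logarithms and exponentiate. Check that the difference holds across batches.

Allow for empty patterns and doublets when deciding how many gels to make. You do not need the roughly threefold surplus that tracking cells to day 40 on soft gels would demand. State the medium in your report, because it affects absolute force and cell size.

If a later project extends to day 40, make uninterrupted lactate feeding your starting choice. Experience with it differs between laboratories, so first compare both media in your own line for that whole period.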